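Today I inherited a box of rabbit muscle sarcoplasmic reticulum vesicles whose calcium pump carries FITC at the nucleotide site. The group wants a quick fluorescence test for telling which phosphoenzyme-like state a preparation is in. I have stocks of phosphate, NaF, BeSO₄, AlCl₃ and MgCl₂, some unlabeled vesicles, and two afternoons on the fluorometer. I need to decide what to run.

The natural first move is to add all three metal fluorides and give each state its own fluorescence signature. That could mislead me badly, because aluminum fluoride can dim FITC regardless of conformation. Real changes may be under ten percent, so the artifact could become my most convincing signature. Unlabeled vesicles and fluoride-free blanks would look clean, since neither brings dye and complex together. I will leave aluminum out and propose structural work for that state.

For the rest, I will adapt the gastric pump conditions.

1. I will stir about 7 µg/mL vesicles at 37 °C in potassium-free buffer, pH 7.0, with 1 mM MgCl₂, adding EGTA to remove calcium. I will excite at 495 nm and read at 515 nm.
2. I will make true E2P with 5 mM MgCl₂ and 5 mM phosphate, confirming that this pump phosphorylates adequately at this pH.
3. A fresh cuvette will get 1 mM BeSO₄ and 4 mM NaF.
4. Another will get 5 mM MgCl₂ and 10 mM NaF. This response may be slow, so I will follow it for at least seven half-times.
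5. After correcting for drift and dilution, I will calculate 100 × (plateau − baseline)/baseline and judge direction and magnitude against E2P.
6. I will look for half-times within about twofold of those for inhibition or phosphorylation. FITC blocks ATP binding, so activity assays need p-nitrophenyl phosphate.
7. I will try every complete mixture on free dye and denatured labeled vesicles, watching pH because acid dims fluorescein. Any response means interference.

I cannot assume that gastric pump behavior, including the quenching, carries over unchanged. Aluminum could return if it passes step 7 at a dose that inhibits completely. Inhibition alone would show only that it binds.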